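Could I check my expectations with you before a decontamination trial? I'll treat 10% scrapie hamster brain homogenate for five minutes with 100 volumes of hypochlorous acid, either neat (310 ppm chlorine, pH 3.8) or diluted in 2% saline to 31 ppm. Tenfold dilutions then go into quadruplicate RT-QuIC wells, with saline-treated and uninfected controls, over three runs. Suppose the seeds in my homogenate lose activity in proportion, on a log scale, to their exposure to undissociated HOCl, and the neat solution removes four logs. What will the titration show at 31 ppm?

I start from the stated proportionality: a tenth of the HOCl exposure gives a tenth of the log reduction. Four logs would become 0.4 log, leaving about 40% of the seeding activity.

I then wonder whether dilution changes the fraction present as HOCl. Tenfold dilution in unbuffered saline should raise the pH to roughly 5, perhaps 6 or so with the homogenate. With a pKa near 7.5, more than about 90% remains undissociated, and the pH would have to reach 7.5 to halve it. Chloride favours a little molecular chlorine at the acidic end, but that is also a modest correction. Changing acidity therefore doesn't alter my expectation.

Next I consider chlorine consumed by the brain material. The mixture contains about 1 mg of tissue per ml, including roughly 0.1 mg of protein, against about 0.44 mM chlorine at 31 ppm. Sulfur groups and amines could consume a few tenths of a millimole per litre, as a rough estimate. That is a small share of the neat dose but a substantial share of the diluted one, so it could push the reduction below 0.4 log. It would matter for fitting a rate constant, but here it can only move an already small effect closer to zero.

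Finally, I ask what the assay can resolve. With quadruplicate wells at tenfold steps, one well changes the estimated endpoint by about 0.25 log. A 0.4 log loss is only one or two fewer positive wells across a series, so even three runs will struggle to distinguish it from a smaller loss.

I expect the 31 ppm titration to look nearly like the saline control, with a reduction of about 0.4 log or less and an endpoint at the same dilution or occasionally one step earlier. The neat treatment will shift it by four steps, while 31 ppm will give no useful decontamination.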